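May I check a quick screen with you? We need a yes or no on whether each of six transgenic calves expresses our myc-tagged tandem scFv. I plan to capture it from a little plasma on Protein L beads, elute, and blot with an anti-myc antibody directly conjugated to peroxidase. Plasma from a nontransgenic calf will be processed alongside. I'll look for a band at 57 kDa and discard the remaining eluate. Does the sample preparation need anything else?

Go ahead with Protein L capture alone. Eluates from cattle plasma do contain bovine IgG, albumin–product complexes and kappa chain. When you need purified scFv, that calls for collecting a Protein G flow-through and then running size exclusion, with some kappa chain still remaining. Your blot, though, identifies the product by its tag regardless of purity, and the directly labeled antibody needs no secondary that might recognize bovine immunoglobulin. Load the eluates as they are, and score a 57 kDa band absent from the control as expression.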